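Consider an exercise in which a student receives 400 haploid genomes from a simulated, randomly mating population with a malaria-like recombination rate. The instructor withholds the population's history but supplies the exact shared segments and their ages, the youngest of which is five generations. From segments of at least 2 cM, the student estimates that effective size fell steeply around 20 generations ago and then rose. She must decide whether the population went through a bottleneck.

Compare the depth of the trough with IBDNe's bootstrap intervals, and read it as evidence of a bottleneck if it lies well below the estimates on either side. The ordinary interpretation is appropriate here.

Extra caution is needed when a sample includes immediate relatives. Their segments, younger than 1.5 generations, can contribute to a false trough near generation 20 despite accurate calling. Taking them out greatly lessens it in simulations, but is difficult with undated field segments. A stricter length limit leaves them in and harms the older part of the curve.

In this exercise, however, no segment is younger than five generations, so there is nothing of that kind to remove. The segments are also exact, which excludes calling error. The student should therefore keep all 400 genomes and the 2 cM limit, since needless pruning could inflate recent sizes. She reports the contraction and gives its timing as a range, because the estimator blurs abrupt changes.

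Experience with these curves differs between laboratories, so she should check her answer against the instructor's history once it is released.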